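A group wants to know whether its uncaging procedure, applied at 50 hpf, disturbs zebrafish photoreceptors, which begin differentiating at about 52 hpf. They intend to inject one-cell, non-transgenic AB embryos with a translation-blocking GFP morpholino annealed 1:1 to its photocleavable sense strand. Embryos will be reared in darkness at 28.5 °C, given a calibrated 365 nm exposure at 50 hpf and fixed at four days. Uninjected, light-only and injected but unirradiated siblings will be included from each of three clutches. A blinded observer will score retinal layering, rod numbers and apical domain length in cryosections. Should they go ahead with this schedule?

At 50 hpf the retina is not all at the same stage. Photoreceptor differentiation starts in a ventral patch and spreads from there, so the exposure will catch some cells about to differentiate and others still dividing. That suits a test of the procedure, since any real experiment at 50 hpf would hit the same mixture. It matters more at scoring, because rods at four days are concentrated ventrally and cells near the margin are less mature than central ones. Sections taken at different levels could differ in rod number and apical length without any treatment effect, and blinding would not remove that scatter.

The light dose also varies within the embryo. The eye is pigmented by this age, and melanin absorbs at 365 nm, so photoreceptors may receive less than the calibrated exposure. This would matter if the group were claiming complete uncaging or knockdown in the retina. Their question, however, is whether the procedure as performed does harm, and the embryo's own shielding is part of that procedure. For the same reason, the absence of a GFP target is appropriate, as it leaves no intended knockdown to confuse with toxicity.

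The injected material exists in different forms before and after exposure, and the intact duplex could be harmless while the freed morpholino or cleavage products are not. The groups already cover this. Unirradiated injected siblings show the effects of injection, duplex and any leakage, light-only siblings show ultraviolet damage, and the full treatment shows what the combination adds. Darkness could influence photoreceptor maturation, but all groups share it, and differences in pace between clutches are handled by comparing siblings within each of the three. By four days, layering and apical domains are developed enough to reveal a lasting disturbance, although a brief delay that fully recovers could pass unseen.

They should go ahead with the schedule as planned, taking the measurements from matched regions of consistently oriented sections at the level of the optic nerve.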